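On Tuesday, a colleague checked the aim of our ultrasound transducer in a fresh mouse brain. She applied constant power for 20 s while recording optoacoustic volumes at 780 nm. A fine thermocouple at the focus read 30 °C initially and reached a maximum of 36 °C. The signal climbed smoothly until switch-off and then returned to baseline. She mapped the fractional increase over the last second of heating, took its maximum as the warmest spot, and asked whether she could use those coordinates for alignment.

Yes, her reading is sound. The largest increase becomes misleading when brain coagulates. Scattering then rises and probably keeps light from the core, so the focal signal can fall during heating and be overtaken by its surroundings. Reports of that behavior vary among labs, and anyone moving on to ablation should check it against histology.

Here the focus never exceeded 36 °C, which is far too cool to coagulate brain. The uninterrupted climb and full recovery agree with that. Absorption and fluence should have stayed essentially constant, leaving the temperature-dependent Grüneisen parameter to account for the change. A greater fractional gain therefore means greater warming.

She should proceed as planned. For each voxel, she can take the baseline median B and the mean signal S over the final heated second, then calculate (S − B)/B. Light smoothing will stop a single noisy voxel from setting the maximum. Once she has seen that a distant region stayed steady, she can enter the center of the peak as the focal position and align the transducer to it.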